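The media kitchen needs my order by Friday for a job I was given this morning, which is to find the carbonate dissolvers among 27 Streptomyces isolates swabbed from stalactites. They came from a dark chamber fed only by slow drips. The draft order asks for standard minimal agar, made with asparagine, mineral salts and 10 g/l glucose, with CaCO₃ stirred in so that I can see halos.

That glucose in the standard recipe stands out, given how little carbon reaches these stalactites. Sugar ought to yield acid, yet on minimal agar it can block clearing by cave Streptomyces and might cost me most of my positives. I'll order two batches with 2 g/l CaCO₃: a primary one without sugar, and its twin with 5 g/l glucose. Every isolate gets both, with sterile plates alongside, for four weeks at 28°C. Since the effect is only thinly documented, I'll check which batch reveals more strains that the other misses.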